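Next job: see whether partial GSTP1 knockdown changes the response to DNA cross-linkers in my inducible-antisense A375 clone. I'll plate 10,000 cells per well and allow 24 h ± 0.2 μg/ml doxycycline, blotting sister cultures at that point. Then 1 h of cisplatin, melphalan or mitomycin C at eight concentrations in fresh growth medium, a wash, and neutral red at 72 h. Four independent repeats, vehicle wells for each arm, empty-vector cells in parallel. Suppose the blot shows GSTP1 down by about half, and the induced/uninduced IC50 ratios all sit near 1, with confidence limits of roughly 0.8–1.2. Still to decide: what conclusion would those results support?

My first question is whether GSTP1 is still low when it matters, since the doxycycline goes when I change the medium. The blot reports the level just as the drug arrives, and the protein would have to be resynthesised substantially within an hour to erase the difference. That is unlikely. Conjugation would intercept these drugs during and shortly after exposure, so I'm covering the relevant window, although recovery over the following days could hide a later signalling role.

I also wonder about crowding, because A375 cells grow quickly and vehicle wells could plateau before the neutral red reading. That could shift the absolute IC50s, but both arms share the seeding and timing and have their own vehicle controls. With full dose-response curves, it is unlikely to cancel a real shift for all three drugs.

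I would conclude that roughly halving GSTP1 at the time of exposure does not appreciably change this clone's sensitivity to a one-hour pulse of cisplatin, melphalan or mitomycin C. This is an informative negative, with IC50 changes beyond about 20% unlikely. I wouldn't extend it to saying that GSTP1 plays no part, since the remaining half may be sufficient. That broader claim would need a much deeper knockdown or a knockout.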